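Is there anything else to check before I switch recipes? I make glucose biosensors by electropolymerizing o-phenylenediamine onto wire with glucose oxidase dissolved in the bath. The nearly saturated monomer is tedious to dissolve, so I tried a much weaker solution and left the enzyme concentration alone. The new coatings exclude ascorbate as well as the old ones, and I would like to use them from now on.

Your enzyme goes in while the film grows, yet you have tested only the barrier. Weak monomer solutions seal well but can entrap far less active oxidase, however favorable the proportions look. Between 300 and 10 mM, you could lose all but a few percent of your glucose response. Stay at 300 mM, where enzyme can usually drop from 5 to 1 mg/mL without penalty. Not every group sees this trend, so test gradual dilutions against several full-strength electrodes, switching only if glucose sensitivity and the ascorbate-to-glucose current ratio hold up.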